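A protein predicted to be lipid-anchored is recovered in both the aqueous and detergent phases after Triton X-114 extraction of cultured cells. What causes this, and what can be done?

The commonest cause is incomplete phase separation, although there may really be anchored and unanchored pools. First blot the same fractions for a soluble marker, such as GAPDH, and a known lipid-anchored protein. If these also split, suspect technique. If they separate cleanly, repartition each phase: distinct pools stay in their original phase, whereas a single species with intermediate behaviour splits again.

1. The phases may be contaminating each other. Use 1 to 2% precondensed Triton X-114 in buffered 150 mM NaCl, clear the lysate cold, warm at 37°C for 5 minutes and spin at room temperature. Wash the detergent phase with buffer and re-extract the aqueous phase with fresh detergent two or three times. Reduce the input if the lysate is very concentrated.

2. Some protein may never have received its anchor, especially if it is overexpressed. Lower the expression or examine the endogenous protein, and compare with a mutant lacking the attachment site. A size difference between the phases supports distinct forms.

3. The anchor may have been removed by proteases, phospholipases or thioesterases. Use fresh cells, add protease inhibitors and work quickly on ice. Omit DTT if S-acylation is suspected. An aqueous pool that grows as the lysate stands points to loss after lysis.

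4. The protein may partition only partly despite being fully modified. This is plausible with a single myristoyl or farnesyl group, or a large, heavily glycosylated domain. Membrane flotation is then the better assay.

5. Less commonly, a misfolded GPI-anchored protein stays partly aqueous, probably because aggregates bury the lipid. If yours tends to aggregate, denature some lysate in 3 M guanidine hydrochloride, dilute to about 0.5 M and partition. Greater recovery in the detergent phase suggests masking. Leftover guanidine can block PI-PLC, so discard the aqueous layer and dilute the detergent phase about twelvefold before digesting.

To confirm the anchor, treat the washed detergent fraction and repartition it beside a mock treatment. PI-PLC should move a GPI-anchored protein into the aqueous phase, although inositol-acylated anchors resist it. For S-acylation, use 0.5 to 1 M neutral hydroxylamine. Myristoyl and prenyl groups resist both treatments, so metabolic labelling with a clickable lipid analogue is the best test for those.

Always load equal proportions of each phase, since loading equal protein exaggerates the detergent fraction.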